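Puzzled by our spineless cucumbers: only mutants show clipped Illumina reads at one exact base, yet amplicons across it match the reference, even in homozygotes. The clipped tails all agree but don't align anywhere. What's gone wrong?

Most likely that site is intact, and your mutants carry sequence elsewhere that the reference lacks. Its reads can misalign to a short matching repeat, clipping exactly where the similarity ends.

Check the homozygotes' Illumina reads. If none cross that base unclipped, suspect the PCR missed a long insertion, and repeat it with fresh DNA, new primers, longer extension and a water control. If many do, suspect misalignment, a duplication with one intact copy (especially if flanking depth is raised), or that the plants are really heterozygous.

Search the reads' aligned portions for repeats, and list mate positions and other clipped clusters across the associated interval. Assemble the tails and their mates, and search against NCBI and other cucumber assemblies. Sequence long-range amplicons across each candidate site in both homozygotes, allowing for much longer products. If the structure remains unclear, sequence one mutant homozygote with PCR-free long reads at 20 to 30x.

Add the recovered allele to the reference and remap, checking that every cluster disappears. Then pair a tail primer with one in the verified flank to test cosegregation.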